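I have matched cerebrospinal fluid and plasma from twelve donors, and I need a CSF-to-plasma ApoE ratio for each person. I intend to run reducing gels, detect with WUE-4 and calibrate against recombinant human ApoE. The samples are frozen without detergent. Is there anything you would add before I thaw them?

Add a neuraminidase step. CSF ApoE is generally more sialylated than plasma ApoE, and WUE-4 can undercount such forms after electrophoresis, pulling your ratios down despite calibration.

For each fluid, prepare one tube with enzyme and an identical tube without it. Allow an hour at 37°C, extending this if signal is still rising, then run them in neighboring lanes. Divide digested CSF by digested plasma, using unsaturated signals adjusted for dilution. Compare each digest with its mock to measure the bias, since findings from cultured liver cells may not transfer exactly.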